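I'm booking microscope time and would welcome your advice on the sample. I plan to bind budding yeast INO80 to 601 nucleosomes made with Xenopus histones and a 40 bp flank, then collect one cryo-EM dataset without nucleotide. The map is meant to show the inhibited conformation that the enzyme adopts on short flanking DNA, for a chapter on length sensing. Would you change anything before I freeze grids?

Your sample suits that purpose. Xenopus histones mislead when you ask about this enzyme's sliding speed or its response to ADP/BeFx, and those questions call for yeast H2A, H2B and H3. You are after the inhibited conformation on a 40 bp flank, which INO80 adopts with both frog and yeast histones. Rebuilding the substrate would gain you nothing for this chapter. Confirm complex formation on a native gel, screen for good ice and particle distribution, and collect your dataset on the Xenopus nucleosomes.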